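# Classifying an inhibitory input with a brief, reversible WIN pulse

WIN-55,212 is often treated as irreversible in slices and therefore applied last. However, in juvenile rat CA1 under fast perfusion, a 2-minute pulse of 1 µM reduces sensitive perisomatic IPSCs by about 40%, and they return to baseline after roughly 5 minutes of plain washout. This is a workable way to identify a CB1-sensitive, putative cholecystokinin basket cell input before testing baclofen on it. The pulse may reverse because little drug accumulates in the tissue, but that has not been shown.

Perfuse submerged 300 µm slices at 10–12 ml/min and 32 °C, with 10 µM NBQX and 50 µM APV. Hold the pyramidal cell at −65 mV with an internal containing 100 mM K-gluconate and 40 mM KCl. Stimulate in stratum pyramidale, 10–20 µm from the soma, just above threshold every 10 seconds.

Record a 5-minute baseline, apply 1 µM WIN for 2 minutes, and stop without waiting for a plateau. Minimal IPSCs fluctuate and few sweeps cover the dip, so average them, including failures, and compare with equally long baseline windows. Wash without a CB1 antagonist until the amplitude is stably back at baseline, and discard recordings that never recover.

Apply 10 µM baclofen for 5 minutes and measure during minutes 3–5. An outward current of roughly 90 pA confirms postsynaptic GABAB activation. Replace baclofen with 5 µM CGP-55845 for 5 minutes, and look for IPSC recovery to distinguish inhibition from rundown. Finish WIN-insensitive recordings with 5 minutes of the M2 agonist arecaidine but-2-ynyl ester tosylate at 10 µM. Expect it to roughly halve the IPSC, which supports a putative parvalbumin identity.

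Baclofen still strongly inhibits sensitive inputs after washout, much as it does cholecystokinin synapses never exposed to WIN. A smaller bias from residual WIN is not excluded, so include controls that receive baclofen first if the exact size matters.

To check your setup, give a vehicle pulse, then WIN, wash for 5–10 minutes and add a CB1 antagonist. Proceed if only WIN causes a dip, amplitude recovers, and the antagonist adds no more than in WIN-naive slices. If vehicle causes similar dips, average more sweeps and set a threshold above them. If suppression lingers, first try washing longer.

Recovery is not established for longer or repeated pulses, slower perfusion, or cooler slices. If you cannot run the check, use the sequence only under the conditions above. If your conditions differ and recovery is unverified, or washout keeps failing, apply WIN last.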